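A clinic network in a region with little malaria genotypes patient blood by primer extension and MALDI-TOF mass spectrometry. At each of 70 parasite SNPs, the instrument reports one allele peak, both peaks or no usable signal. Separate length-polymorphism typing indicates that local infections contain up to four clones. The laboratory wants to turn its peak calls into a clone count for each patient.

With m unrelated clones and allele frequency p, a single peak has probability p^m + (1 − p)^m, so both appear with probability 1 − p^m − (1 − p)^m. Single peaks should therefore exclude large m. However, failed loci provide no constraint, and THE REAL McCOIL's categorical method estimates p jointly with m. In simulations, generous caps sometimes give single-clone samples very high estimates, particularly with many missing or minor-allele calls, although the cause is unconfirmed. Set maxCOI to the locally supported 4, keep M0 within it, and rerun with higher caps, rejecting increases unsupported by double peaks.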